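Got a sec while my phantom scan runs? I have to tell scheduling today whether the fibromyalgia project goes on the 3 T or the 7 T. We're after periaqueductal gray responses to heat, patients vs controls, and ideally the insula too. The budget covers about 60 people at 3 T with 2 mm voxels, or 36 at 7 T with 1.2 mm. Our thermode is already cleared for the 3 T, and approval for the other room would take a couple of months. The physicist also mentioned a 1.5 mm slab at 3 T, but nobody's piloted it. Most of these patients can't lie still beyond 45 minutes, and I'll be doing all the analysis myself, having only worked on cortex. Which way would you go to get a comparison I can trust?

I'd book the 3 T. Thirty per group gives you 80% power for a d of about 0.74, against 0.96 with eighteen. The 7 T's extra signal could recover some of that, but it brings more distortion and physiological noise, a harder first brainstem analysis and the thermode delay. At 2 mm you can measure the periaqueductal gray (PAG) as a whole and cover the insula. I'd only choose 7 T if separating PAG columns were essential and you had an experienced collaborator.

Here is how I'd set it up:

- Use 2 mm whole-brain coverage, multiband 3 or 4, a TR around 1.5 to 2 seconds and a TE near 30 ms, with reversed phase-encoding images for distortion correction.
- Record pulse and breathing in everyone and model them with RETROICOR, using PhysIO or FSL's PNM. Heat changes both, and the PAG surrounds the pulsating aqueduct.
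- Aim for 35 minutes on the table, including a T1 and three or four six-minute runs, with roughly 10 to 15 seconds of heat per trial and jittered rests.
- Calibrate heat outside the scanner, and decide beforehand whether to match temperature or perceived pain. Patients will probably need less heat for the same rating, so these answer different questions.
- Make the primary outcome the mean unsmoothed response in an anatomical PAG mask excluding the aqueduct. Check each person's brainstem alignment, since good cortical registration doesn't guarantee it.
- Extract that mean from both a template mask and individual masks drawn blind to group, naming one as primary beforehand. In a structure this small, the outline may affect patients and controls unequally, so check that any difference keeps its direction and rough size with both.

Ask scheduling for two or three pilot slots as well, and run the 1.5 mm slab alongside the 2 mm protocol. Its voxels have only 42% of the volume, so I'd switch only if PAG temporal SNR holds up and the insula fits. Take one pilot through the entire analysis before enrolling patients, so that you find any missing triggers or bad pulse recordings while they are still cheap to fix.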